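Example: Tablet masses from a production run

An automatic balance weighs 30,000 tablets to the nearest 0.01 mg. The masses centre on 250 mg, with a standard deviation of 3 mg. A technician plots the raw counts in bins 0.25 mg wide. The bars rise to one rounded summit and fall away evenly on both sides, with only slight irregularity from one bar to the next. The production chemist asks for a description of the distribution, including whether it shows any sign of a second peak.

Before counting peaks in a figure, consider whether drawing it could have erased one. This is a real concern with default `vioplot`, whose smoothing can join two equal groups about 2.5 within-group standard deviations apart, even when observations number in the tens of thousands. A single bulge of that kind calls for a dip test and a more detailed plot.

The technician, however, has plotted raw counts in bins one twelfth of a standard deviation wide. Two overlapping peaks a few milligrams apart would be separated by many bars, each well filled with tablets. No smoothing has been applied across those bars, so the histogram can be read in the usual way.

1. Confirm that the counts total 30,000 and that the axis covers the lightest and heaviest tablets.

2. Read the overall outline. A bin containing N tablets fluctuates by roughly √N through chance, so a bar of 900 will commonly be off by about 30. Irregularities of that order are not additional peaks.

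3. Summarise the centre and spread. The mean and standard deviation suit this symmetric shape, and the range describes its extremes.

4. Count any tablets outside the specification directly from the recorded masses.

5. Present the histogram with its sample size, bin width and plotting function, so that readers can see the resolution behind the description.

The report can say that the masses were approximately symmetric about 250 mg, with a standard deviation of 3 mg, and that a histogram with 0.25 mg bins gave no evidence of multimodality.

This statement concerns shape alone. Two equal Gaussian groups less than two standard deviations apart produce a truly single peak, so it does not establish that every station on the press delivers the same mean mass. The chemist's question about a second peak is answered by the figure already in hand.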